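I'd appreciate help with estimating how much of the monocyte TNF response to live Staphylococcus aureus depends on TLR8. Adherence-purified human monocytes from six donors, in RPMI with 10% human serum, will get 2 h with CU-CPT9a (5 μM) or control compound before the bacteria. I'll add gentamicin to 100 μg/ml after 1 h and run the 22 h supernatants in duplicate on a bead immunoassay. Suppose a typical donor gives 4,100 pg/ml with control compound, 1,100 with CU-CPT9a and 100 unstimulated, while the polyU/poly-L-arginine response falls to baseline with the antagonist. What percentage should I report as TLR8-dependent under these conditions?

I'm starting from what antagonist subtraction assumes. It works most cleanly with pure ligands on reporter cells, where the drug reaches its target, spares everything else and blocks a single pathway. Do primary monocytes eating live bacteria in serum behave similarly?

Serum binding could lower the free drug, but 5 μM is far above CU-CPT9a's nanomolar potency, and the abolished polyU response shows effective blockade in these cells.

That control would also fall if the drug killed monocytes or suppressed signalling generally. To explain this result, though, it would have to remove about three quarters of their output. CU-CPT9a stabilises the resting TLR8 dimer selectively and is generally well tolerated at this concentration, so I consider that unlikely. Viability and a TLR2 agonist response would confirm it cheaply.

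Live bacteria also engage several receptors, which can cooperate. The drop therefore includes any amplification that needs TLR8, but that still counts as dependence.

I would report about 75% as TLR8-dependent under these conditions: (4,100 − 1,100)/(4,100 − 100). I'd calculate this for each donor and summarise the six values, describing it as the share of background-corrected TNF at 22 hours that is lost on TLR8 blockade.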